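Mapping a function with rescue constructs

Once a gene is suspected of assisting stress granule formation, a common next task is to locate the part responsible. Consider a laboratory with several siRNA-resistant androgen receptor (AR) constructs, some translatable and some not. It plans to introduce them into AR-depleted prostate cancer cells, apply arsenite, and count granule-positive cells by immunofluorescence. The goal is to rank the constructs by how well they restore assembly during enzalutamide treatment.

Rescue can be measured only where there is a defect to repair. At the usual 250–500 µM arsenite, AR-depleted cells assemble granules as well as controls, and even an empty vector appears successful. The defect is lost above about 100 µM, probably because intense stress bypasses supporting factors. It emerges when enzalutamide sensitizes cells to about 20 µM, a dose too weak to act alone. Establish that condition first.

1. Treat control-siRNA cells with 10 µM enzalutamide or vehicle for 24 hours, then with 0, 10, 20, 50 or 100 µM sodium arsenite for 60 minutes.
2. Adopt the lowest dose that yields distinct granules with enzalutamide. Each agent alone must leave background counts, so reduce the arsenite if it acts by itself. A half-maximal dose determined in vehicle is too strong, since enzalutamide lowers the assembly threshold.
3. Under the chosen combination, fix control and knockdown wells at 30, 60 and 75 minutes. Expect a deficit at 30 and 60 that fades by 75, and move the schedule if controls run faster or slower.
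4. Verify that knockdown leaves G3BP1, YTHDF3, YB-1 and CAPRIN1 levels intact. Use high-dose arsenite solely to show that both groups remain capable of assembly.
5. Reproduce the delay with an independent siRNA, since the suggested window is based on a single line and siRNA.
6. Test an AR protein degrader under the same conditions, confirming that the mRNA survives. Assembly that withstands protein loss but slows with siRNA points toward the transcript, making the untranslatable constructs especially informative.
7. At an early time with a clear deficit, compare each construct with empty vector. Rank the constructs by how much of the gap to control cells they close.

A successful construct restores the speed of assembly. It should not be described as supplying something essential, because depleted cells eventually form granules without it.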